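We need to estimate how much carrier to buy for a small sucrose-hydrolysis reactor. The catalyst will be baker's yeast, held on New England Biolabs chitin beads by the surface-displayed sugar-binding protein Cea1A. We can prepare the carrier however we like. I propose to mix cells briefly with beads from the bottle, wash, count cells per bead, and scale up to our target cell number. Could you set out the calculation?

Measure loading on beads partially digested with chitinase. Cea1A-displaying baker's yeast attach efficiently to those, but show no specific attachment to the untreated product during brief contact. Your proposed count would scale up background sticking and inflate the order.

Use Trichoderma viride endo- and exochitinases. As unvalidated starting conditions, try 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash away released sugars, then test displaying and non-displaying yeast on treated and untreated beads in medium with 10 mM CaCl₂. After two washes, count ten fields, leaving out cell-to-cell clumps.

Choose the treatment with the best specific loading and intact beads. The number of beads needed is your target cell number divided by attached cells per bead. Divide that by the treated beads recovered per milliliter of purchased slurry to get the order volume.

You may be wondering, "What's wrong with the original beads, and would a different explanation change the plan?" Too few accessible chain ends for Cea1A is the leading guess, with poor physical contact as an alternative. Digestion helps whichever is true, so base your estimate on digested beads.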